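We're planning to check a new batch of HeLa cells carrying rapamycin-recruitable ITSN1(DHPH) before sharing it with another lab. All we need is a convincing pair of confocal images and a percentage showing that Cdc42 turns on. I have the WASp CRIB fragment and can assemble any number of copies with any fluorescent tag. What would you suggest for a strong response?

People usually boost a sensor by stringing domains together, but two adjoining WASp CRIBs will be at the plasma membrane in these cells before you stimulate them. Use one CRIB fused to dimericTomato. It lessens that resting localization and roughly doubles the one-domain response.

Take images before and about five minutes after adding 100 nM rapamycin, excluding shape changes with a membrane marker. Report 100 × (1 − after/before) using background-corrected cytosolic values. If about a third of the signal leaves, send the cells. If little moves, troubleshoot activator recruitment first.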